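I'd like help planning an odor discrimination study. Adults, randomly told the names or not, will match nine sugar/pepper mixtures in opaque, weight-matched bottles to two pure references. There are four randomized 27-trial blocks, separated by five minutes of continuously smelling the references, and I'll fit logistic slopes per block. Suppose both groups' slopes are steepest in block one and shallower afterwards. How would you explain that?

Look at what precedes each block. Only the first comes without five minutes of continuously smelling the references. Olfactory adaptation develops within seconds to minutes and takes minutes to recover, so your intervals adapt people to the very components they must judge next. Weaker percepts make choices noisier and slopes shallower, and unequal adaptation to sugar and pepper could also shift the midpoint. That exposure is ample to matter, and it applies whether or not people know the names.

Boredom could also flatten the curves, but it should build gradually and produce lapses even on the easiest mixtures. Loss of pepper volatiles from repeatedly opened bottles is possible too, though brief openings of bulk material probably matter less, and depletion would tend to move the midpoint progressively.

I would explain the decline mainly as olfactory adaptation caused by the procedure, especially if slopes drop after block one and then level off. It wouldn't show that familiarity harms discrimination, or that names and practice cannot help, since adaptation could mask learning. Replace the continuous smelling with clean-air rests, keep reference sniffs brief and spaced, and use fresh bottles. If prolonged exposure is something you want to test, add a recovery period and compare it with a rest-only group.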